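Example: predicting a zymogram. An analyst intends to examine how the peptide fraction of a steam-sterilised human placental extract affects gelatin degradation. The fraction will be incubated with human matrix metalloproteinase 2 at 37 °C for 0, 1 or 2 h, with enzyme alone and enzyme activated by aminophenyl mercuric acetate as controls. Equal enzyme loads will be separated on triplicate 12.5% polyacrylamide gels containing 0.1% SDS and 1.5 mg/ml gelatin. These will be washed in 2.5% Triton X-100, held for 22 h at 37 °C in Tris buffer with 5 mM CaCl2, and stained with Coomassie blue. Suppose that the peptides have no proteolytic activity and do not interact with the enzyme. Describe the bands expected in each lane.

Zymography relies on an enzyme that separates in SDS and refolds in Triton, and MMP-2 does this very well, provided you load it unheated and unreduced. It is added after the extract was sterilised, so the steam is irrelevant to it. Even the latent proenzyme clears gelatin, because SDS disrupts the propeptide's inhibition. The small, inert peptides should run near the dye front.

You might wonder whether MMP-2 will cut itself into active fragments that get blamed on the peptides. It can, particularly after activation, but the proenzyme should change little in two hours at 37 °C. Any such fragments would also appear in enzyme alone incubated for the same time, so they shouldn't mislead you.

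Assuming the usual proenzyme preparation, expect one main clear band near 72 kDa against blue in the enzyme-alone lane, with a faint band near 62 kDa if the stock contains some active enzyme. The 0, 1 and 2 h peptide lanes should match that control in position and intensity, with no peptide-dependent bands. The aminophenyl mercuric acetate lane should shift mainly to about 62 kDa, possibly with residual proenzyme and faint autolysis products around 40–45 kDa. On 12.5% gels, the two main forms will sit close together.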